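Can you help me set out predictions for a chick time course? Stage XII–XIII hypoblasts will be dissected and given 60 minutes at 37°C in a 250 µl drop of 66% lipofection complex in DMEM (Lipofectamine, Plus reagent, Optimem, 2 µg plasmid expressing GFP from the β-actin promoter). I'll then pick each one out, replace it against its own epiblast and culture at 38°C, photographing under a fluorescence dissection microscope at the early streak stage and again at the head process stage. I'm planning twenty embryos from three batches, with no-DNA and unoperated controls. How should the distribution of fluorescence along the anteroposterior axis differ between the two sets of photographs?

Your label should follow the hypoblast as it is displaced anteriorly, first by endoblast from the posterior margin and then by definitive endoderm emerging from the streak.

One concern is that carried-over complex could transfect the epiblast. To obscure the pattern, that small, diluted residue would have to rival an hour's direct immersion, while reaching the epiblast through its developing basal lamina. I would expect a few stray cells at most. A brief rinse before replacement reduces this further, and sections would identify any unexpected signal in the streak or neural plate.

GFP also needs time to accumulate. The roughly six to twelve hours before the early streak stage should suffice, although the first photographs may be faint and mosaic, so compare position rather than brightness.

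At the early streak stage, predict a broad patch of fluorescent cells across the central and anterior area pellucida, with a dark posterior zone around the streak. By the head process stage, fluorescence should be concentrated in an arc at the anterior and anterolateral edge, the germinal crescent, ahead of the embryo proper. The streak, node and head process should be essentially unlabelled, so the distribution both shifts forwards and narrows along the axis.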